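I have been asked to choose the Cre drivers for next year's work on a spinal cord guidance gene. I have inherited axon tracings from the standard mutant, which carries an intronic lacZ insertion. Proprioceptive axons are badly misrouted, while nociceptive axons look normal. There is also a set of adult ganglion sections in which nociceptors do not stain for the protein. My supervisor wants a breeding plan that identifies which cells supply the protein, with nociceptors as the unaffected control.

Most people would order a proprioceptor driver and put the floxed allele over the existing insertion. But that plan assumes nociceptors do not need the gene. The insertion retains the coding exons, and a little normal splicing could protect nociceptors while proprioceptors fail. I might be choosing a dependent population as my control and overlooking a source of protein.

I therefore need a true null before choosing drivers. I will cross males with an essential early exon floxed to Sox2-Cre females, backcross for about five generations while removing Cre, and intercross. Once a validated western blot confirms protein loss, I will trace both projections in nulls, heterozygotes, insertion homozygotes and wild types, matching age and background. The insertion may prove adequate, but its strong phenotype does not establish that.

Adult cell bodies also say little about embryonic axons, so I will check developmental single-cell expression data.

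Then I can delete the gene in candidate populations separately and together, using floxed-over-deletion mice. Deletion heterozygotes will be my baseline, and nulls will define full severity.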